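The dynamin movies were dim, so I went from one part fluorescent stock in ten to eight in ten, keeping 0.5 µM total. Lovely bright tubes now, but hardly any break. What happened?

Most likely your fluorescent dynamin is less active than the unlabeled protein. Fission needs many subunits working together, so a dye or tag that is tolerated at 10% can stall the scaffold at 80% while still allowing binding. You also cut unlabeled dynamin from 450 to 100 nM. I'd return to 10 to 20% labeled, keeping 0.5 µM total.

The next possibility is that the labeled stock is aggregated or less concentrated than you think. Spin it at about 100,000 g for 10 to 15 minutes in the cold, then compare it with unlabeled protein on a Coomassie gel, since dye absorbance inflates A280. You're also adding eight times more of its storage buffer, so match final salt and glycerol. Finally, bad GTP gives just this picture of bright, stable coats, so use a fresh aliquot at 1 mM with 1 to 2 mM magnesium chloride.

To separate these, run 0, 10 and 80% labeled on the same day with matched buffer, lipids and GTP, and score the fraction of tubes cut in the lipid channel. If only 80% fails, the labeled stock is responsible. If all fail, check GTP, magnesium and whether the tubes are slack. Then try 100 nM unlabeled alone. If that cuts better than the 80% mix, the labeled protein is actively inhibiting. Unlabeled protein can hide a dead probe at 10%, so also test the fluorescent stock alone for tube binding and lipid-stimulated GTPase activity, alongside unlabeled dynamin.

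For more signal, try 20 and 30% and keep the highest fraction whose cutting times match unlabeled protein. Longer exposures, 2 by 2 binning and an oxygen scavenger with Trolox should help. You can also image dynamin less often with more light, while keeping the lipid channel fast to time the cuts.

If the stock fails or you really need heavy labeling, make a fresh batch with less dye, another dye or the label at another site, and check its lipid-stimulated GTPase activity and fission first. In the related Drp1, even one Alexa 488 maleimide per monomer can abolish stimulated activity, while BODIPY-FL iodoacetamide can preserve it but may cause aggregation. Probe performance varies between labs and may differ for your dynamin, so test each one alone. Keep the 80% movies out of your pooled kinetics.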